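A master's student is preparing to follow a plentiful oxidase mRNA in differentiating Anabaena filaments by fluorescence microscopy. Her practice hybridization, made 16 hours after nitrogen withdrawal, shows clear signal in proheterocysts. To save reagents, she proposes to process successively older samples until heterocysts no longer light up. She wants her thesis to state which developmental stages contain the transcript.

Detectability in heterocysts does not necessarily decline steadily with age: a period without signal can be followed by renewed labeling.

**Question 1. How should she change her stopping rule?**

She should continue past the first blank. Signal is expected through roughly 20 hours, may disappear near 24, and can return by 48. The freshly built envelope probably obstructs permeabilization until it ages, so her rule could wrongly exclude mature cells. She should sample during 8–20 hours, near 24, near 48, and at several times between the last two. The permeability explanation is unconfirmed, and the timing rests on one strain and procedure, so she must locate the gap herself.

**Question 2. How should she prepare and measure the samples?**

She needs 40–48 TAMRA probes of 20 nucleotides along a target ideally at least 1,000 bases long. Formaldehyde fixation is followed by three consecutive incubations in 70% ethanol: one hour at room temperature, 3–5 hours at 4°C, and one hour back at room temperature. After hybridization, she excites at 561 nm and reads probe at 565–580 nm and pigment at 660–700 nm.

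Vegetative signal equals probe − k × pigment, where k is probe divided by pigment in unprobed vegetative cells. Heterocysts have no stable k, so they require semiquantitative comparison with unprobed heterocysts at the same stage. Specificity is checked in a mutant lacking the probed region, as downstream insertions can preserve signal.

**Question 3. If labeling returns, has expression restarted or a new generation appeared?**

Neither follows from the signal alone. She must stage cells separately: both classes have diminished pigment, but mature heterocysts also show thick envelopes in brightfield. She then reports each class's labeled fraction at every time, remembering that mature positives may be an unrepresentative, older subset. Any claim that expression paused requires a ribosomal RNA probe showing access during the gap and an independent measurement of the transcript.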